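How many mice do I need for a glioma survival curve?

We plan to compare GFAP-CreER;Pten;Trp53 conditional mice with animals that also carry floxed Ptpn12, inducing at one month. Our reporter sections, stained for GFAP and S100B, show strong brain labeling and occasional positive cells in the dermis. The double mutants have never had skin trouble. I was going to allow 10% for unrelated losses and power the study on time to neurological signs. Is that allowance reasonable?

You cannot set it until you know what those dermal cells are. GFAP-CreER can reach a small share of skin endothelium. Your double mutants would not reveal this, but with Ptpn12 also deleted, nearly all mice can develop angiosarcoma. Many could need euthanasia before showing a glioma, and those losses would fall in one arm.

Restain induced and uninduced reporter tissue with CD31, prioritizing head, limb and perianal skin and including mediastinum. Select vessels with the reporter channel hidden, then score their cells for reporter, using confocal stacks and nuclear ERG to exclude neighboring glia. Calculate the labeled fraction of endothelium at each site across several mice. With no positives among N cells, the 95% upper limit is about 3/N, so aim for 3,000 to exclude 0.1%.

If you find labeling, age a small pilot cohort, inspect it for dark skin lesions, and size the main study with lesion-related euthanasia as a competing risk. The evidence is limited to one line, so use your pilot's rates in the calculation.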